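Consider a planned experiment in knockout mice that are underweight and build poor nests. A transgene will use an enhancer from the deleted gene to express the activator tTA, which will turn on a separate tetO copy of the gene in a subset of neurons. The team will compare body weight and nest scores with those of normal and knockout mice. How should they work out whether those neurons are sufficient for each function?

Begin with what distinguishes a rescued mouse from a normal one. Its gene is supplied artificially, and it carries a driver. For either trait, a simple additive approximation is

observed shortfall = shortfall from imperfect gene replacement + shortfall caused by the driver.

The customary reading sets the last term to zero and attributes everything to cells, dose or timing. That can fail for one trait while holding for another. Drosophila drivers containing R18A01, an enhancer of Lgr3, impair glue spreading by themselves and mask its rescue, although they restore puparium shape fully when driving Lgr3. How widely other genes' enhancers do this has yet to be determined, so the mouse term must be measured.

The procedure follows from making the first term vanish.

1. Breed littermates with the native gene intact and no tetO transgene, some with the driver and some without. These mice have nothing to be rescued.
2. Weigh them and score their nests blind, matching age, sex and housing.
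3. For each trait, calculate D = mean of noncarriers − mean of carriers, with a confidence interval. Use enough animals to detect a gap as large as the rescue shortfall you would care about. A zero for weight does not imply a zero for nesting.
4. If D shows a defect, obtain a driver from an unrelated enhancer that covers the candidate neurons. Merely subtracting D would lean too heavily on additivity, and moving the original construct may bring the defect along.
5. Repeat the littermate comparison for the replacement, then use it for rescue in mice lacking the first driver.

Is the replacement sure to work? No. It works for Lgr3, where R48H10-GAL4 restores both phenotypes fully, but a new mouse driver could miss necessary cells or express at the wrong level or time. The switch removes only the original construct's interference.

Let D decide. If it is negligible for the unrescued trait, keep the driver and examine coverage, dose and timing. If carriers are impaired, move to a harmless overlapping driver first.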